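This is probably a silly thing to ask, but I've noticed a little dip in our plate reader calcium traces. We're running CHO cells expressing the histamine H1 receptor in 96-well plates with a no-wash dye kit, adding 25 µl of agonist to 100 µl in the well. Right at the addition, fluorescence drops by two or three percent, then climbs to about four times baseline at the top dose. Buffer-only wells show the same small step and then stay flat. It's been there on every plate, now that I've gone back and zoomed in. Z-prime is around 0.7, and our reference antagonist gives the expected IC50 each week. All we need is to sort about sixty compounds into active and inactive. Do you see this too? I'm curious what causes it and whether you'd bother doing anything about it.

That dip is a very common addition artefact, and I wouldn't do anything about it. It appears with buffer alone, so it isn't a receptor response, and 2 to 3% is negligible beside a fourfold signal. Your Z-prime and stable reference IC50 show that the assay is working well.

There are two usual contributors:

1. Adding 25 µl dilutes the extracellular dye and any masking agent, and changes the liquid height and meniscus. That slightly shifts the background, which fits a step that then stays flat.

2. The liquid jet can disturb a few cells in the read area. This is only worth pursuing if the dip becomes large or erratic, or you see bare patches under the tips, in which case dispense more slowly or from slightly higher.

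Go ahead with the sixty compounds. Take the baseline from the reads just before addition, calculate peak over baseline, and normalize to the buffer and agonist controls on each plate, which takes care of the step. Duplicates and a cutoff chosen beforehand should be plenty, for example 50% inhibition against an EC80 of histamine if you are looking for antagonists. Glance at the raw traces of your hits, since a fluorescent or quenching compound can shift the baseline far more than this and look active.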